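Anything slow looks incapable if you stop watching soon enough. Take ACF, an enzyme that slides protein spools along DNA. When enzyme is scarce, a spool with one damaged face can linger at the centre for hours, probably because the reaction settles slowly. It seems finished, yet over days it moves on.

Or take FM4-64, a dye that reaches the digestive compartment of growing yeast in half an hour. As growth stops, the trip takes hours, for unknown reasons. In both cases, we mistake a stage of the journey for its destination.

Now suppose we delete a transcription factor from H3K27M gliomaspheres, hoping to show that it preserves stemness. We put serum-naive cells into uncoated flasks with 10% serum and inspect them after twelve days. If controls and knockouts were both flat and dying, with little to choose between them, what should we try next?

That flat layer may be our centred spool, our dye in transit. Controls can regrow spheres after two or three weeks of dying, so abandoning the gene now could cost us an all-or-none difference.

Keep those same flasks in serum for at least four to five weeks. Change half the medium twice weekly, return whatever floats, and then count the new spheres. Our cultures also need something the analogies wouldn't tell you. Controls that stay attached can switch the factor off and pass for knockouts, so analyse spheres and adherent cells separately.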